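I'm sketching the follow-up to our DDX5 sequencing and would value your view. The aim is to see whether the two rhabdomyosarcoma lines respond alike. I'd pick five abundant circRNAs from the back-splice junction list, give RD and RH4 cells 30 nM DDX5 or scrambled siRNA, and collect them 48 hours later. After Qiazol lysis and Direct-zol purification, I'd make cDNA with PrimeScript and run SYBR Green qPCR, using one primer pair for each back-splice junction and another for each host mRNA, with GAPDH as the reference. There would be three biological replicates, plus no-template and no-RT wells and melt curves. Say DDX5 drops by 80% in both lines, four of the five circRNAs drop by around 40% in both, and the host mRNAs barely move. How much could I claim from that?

The first thing I would ask is whether the junction signals really come from circles, since mispriming or template switching during reverse transcription can produce similar products from linear RNA. No-RT wells would not exclude that. However, a product made from the host transcript should track that transcript, and your hosts barely move. To explain the result, the artefact would have to supply at least 40% of the signal at four abundant junctions and disappear selectively after knockdown in both lines. That is unlikely. Sequencing the amplicons and checking RNase R resistance once would confirm their identity, but I would not expect either to change the reading.

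A shift in GAPDH is also a poor explanation. A 40% drop is about 0.7 cycles, which reference drift could produce, but it would move the host mRNAs and the fifth circle as well. The circle-to-host ratio cancels GAPDH altogether.

The remaining limit is attribution. If you use one siRNA, an off-target effect could be shared by both lines. A selective fall in circles that agrees with your sequencing makes DDX5 the likelier cause, though a second siRNA or a rescue would be needed to establish it firmly.

You could claim that DDX5 knockdown lowers four of the five tested circRNAs by a similar amount, around 40%, in RD and RH4, with little change in their host mRNAs. With equal knockdown in both lines, that is good evidence that they respond alike for these targets, and it argues against a simple reduction in host gene expression. It is consistent with DDX5 promoting back-splicing, although steady-state levels cannot separate production from turnover, and five selected circles cannot speak for all circRNAs. I would run it as planned, making sure the PrimeScript reaction includes random hexamers.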